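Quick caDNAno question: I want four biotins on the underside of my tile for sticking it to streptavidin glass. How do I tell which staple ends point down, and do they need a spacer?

The easiest way to tell is to add a temporary helix directly beneath the tile in caDNAno's lattice view. Fill it with strands, and wherever caDNAno offers a staple crossover to it, the tile's staple backbone points down. Pick staple ends at those positions, or move a nick there, then delete the helper. This assumes the usual square lattice tile, where positions 8 bases from an in-plane staple crossover point up or down, and the same face recurs about every 10 to 11 bases.

Yes, use a short spacer so the biotin can reach streptavidin's recessed pocket. I'd order four Ts plus a 5′ biotin-TEG, HPLC purified.

- Put the four sites near the corners, a couple of helices in from the edge, so the tile sits flat.
- Keep at least 7 or 8 paired bases between any new nick and the next crossover.
- Check in oxView that all four emerge opposite your top-face features, especially if the design has skips.
- Leave the unmodified versions out of the staple pool, and remove excess biotin staples before deposition because they compete for streptavidin.

If you expect to move the anchors or reuse them across designs, extend those staples with a common 20-base handle and hybridise one biotinylated complement. That is cheaper, though the tile sits a little less rigidly.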